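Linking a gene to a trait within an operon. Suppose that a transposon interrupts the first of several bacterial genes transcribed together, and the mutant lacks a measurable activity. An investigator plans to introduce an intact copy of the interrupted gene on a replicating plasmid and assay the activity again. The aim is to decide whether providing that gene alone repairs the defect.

Most investigators would first compare several transformants with an empty-vector control and accept consistent rescue. This falls short when the insertion silences later genes, because the plasmid can also restore a downstream protein. The control lacks both products, and practical experience shows that every independently obtained clone can be affected. The effect is established for Cel48F with one cipC insertion and one plasmid in Clostridium cellulolyticum. Other systems must be checked individually.

The essential step is to examine downstream proteins in the complemented strain itself. Immunoblot equal loads from the wild-type, mutant, empty-vector and complemented cultures used in the assay, including supernatant for secreted proteins. When activity recovers and sensitive blots show that all relevant downstream proteins remain absent, the supplied gene earns the credit.

A returning band confounds the rescue without explaining its own origin. Independent evidence can come from an equally polar allele that preserves the gene's relevant function, a strategy that has seen use but no comparison with others. Normal activity in that strain supports a role for the gene. Whenever a downstream protein returns, obtain such evidence before assigning the rescue.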